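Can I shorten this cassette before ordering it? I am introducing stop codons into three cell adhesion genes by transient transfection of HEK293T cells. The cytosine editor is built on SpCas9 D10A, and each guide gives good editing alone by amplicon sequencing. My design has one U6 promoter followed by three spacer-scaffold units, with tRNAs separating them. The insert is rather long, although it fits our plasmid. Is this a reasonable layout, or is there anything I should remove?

Your layout is reasonable, and the tRNAs should stay.

They can be needless baggage when the editor is built on activity-enhanced, dead Cas12j-8. That protein can edit several sites in HEK293T cells from a simple run of repeats and spacers, even though its processing site is disabled. With that editor, it makes sense to try the bare array first.

Yours is built on SpCas9. Its sgRNAs are not direct-repeat units of that kind, and joining them end to end does not reliably give three working guides. The standard solution applies: cellular RNase P and RNase Z cut at the ends of each tRNA and release the neighboring sgRNAs.

Order U6, guide 1, tRNA, guide 2, tRNA, guide 3 and the terminator. Check for internal runs of thymines that could end transcription early, and sequence the whole insert because repeated parts can recombine. Then compare it with a pool of your three existing guide plasmids, using the same amount of editor and total guide DNA. Similar editing at each target base means it is ready to use.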